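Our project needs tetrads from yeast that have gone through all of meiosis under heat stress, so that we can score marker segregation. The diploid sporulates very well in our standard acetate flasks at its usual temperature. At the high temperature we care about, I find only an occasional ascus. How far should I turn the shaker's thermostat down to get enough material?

Switch to acetate plates at the same high temperature first. Near its heat limit, a strain that hardly sporulates in flasks may sporulate abundantly on agar, so cooling could be unnecessary.

Pour plates with 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Collect the cells from 5 mL of overnight YPD culture in 450 µL sterile water, spread 150 µL on each, and leave for ten days. Put the controls on agar as well. Few strains have been checked this way, so compare tetrad yields against a flask.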